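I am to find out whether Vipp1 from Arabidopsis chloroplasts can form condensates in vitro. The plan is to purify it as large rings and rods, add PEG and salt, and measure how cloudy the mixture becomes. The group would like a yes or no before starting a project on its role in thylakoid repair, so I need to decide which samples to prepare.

Rings and rods are what change my plan. The Synechocystis relative, IM30, gives irregular aggregates in PEG and salt when it starts as barrels, but spherical droplets once urea or mutation disassembles it. Testing only assembled Vipp1 could therefore give me a false no.

If it aggregates, I will retest at 32 µM protein in 20 mM HEPES, pH 7.6, with 100 mM NaCl, 10% (w/v) PEG 8000 and 3 M urea in the final mixture. That dose is established for IM30 and is only a starting value for the plant protein. I will check it by light scattering and circular dichroism without PEG and salt. If rings persist or the core unfolds, I will titrate to the lowest dose that separates the subunits and spares the core.

Both products are cloudy, so my five-minute reading at 350 nm needs differential interference contrast microscopy at fifteen minutes. Controls will be buffer alone, urea alone, and PEG with salt. I will cross-check an assembly-defective mutant without urea, and give my answer once both disassembled forms have been imaged.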